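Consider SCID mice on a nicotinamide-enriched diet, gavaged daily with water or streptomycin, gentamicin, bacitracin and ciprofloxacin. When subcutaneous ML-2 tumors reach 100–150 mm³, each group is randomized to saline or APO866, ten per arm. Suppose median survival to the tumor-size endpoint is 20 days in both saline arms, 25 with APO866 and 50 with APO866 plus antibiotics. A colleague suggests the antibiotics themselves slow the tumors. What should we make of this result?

I'll start with how much the antibiotics would have to slow growth for the colleague to be right. Assuming an endpoint near 1,000 mm³, the tumors need about three doublings. That gives rough average doubling times of seven days with saline, eight with APO866 and seventeen with the combination. To turn 25 days into 50 independently, antibiotics would have to halve the growth rate, which should stretch survival in the antibiotic-saline arm to about 40 days. It stays at 20. A small effect could hide among ten mice, but hardly a twofold one. Nor is a delayed effect persuasive, since gut bacteria are depleted within days and dosing began before randomization.

I also wonder whether the antibiotics raise APO866 exposure. Streptomycin, gentamicin and bacitracin are barely absorbed from the gut, but ciprofloxacin is absorbed and inhibits some drug metabolism. It would have to increase the survival gain from 5 days to 30. A steep dose response could contribute to that, so I can't exclude it, but there is a more direct explanation. Gut bacteria convert nicotinamide to nicotinic acid, which can supply NAD through NAPRT and bypass the NAMPT block. The enriched diet continually feeds that route. Removing it should matter little while NAMPT works and a great deal once NAMPT is inhibited, which is the pattern seen.

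I would read this as antibiotics substantially enhancing the response to APO866 on this diet, with no detectable effect on tumor progression by themselves. The two saline arms already answer the colleague's objection. Loss of a bacterial NAD precursor supply is the likeliest mechanism, though survival alone doesn't prove it. To establish that further claim, I would test whether nicotinic acid reverses the benefit and compare tumor NAD and plasma APO866 between the drug-treated arms.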